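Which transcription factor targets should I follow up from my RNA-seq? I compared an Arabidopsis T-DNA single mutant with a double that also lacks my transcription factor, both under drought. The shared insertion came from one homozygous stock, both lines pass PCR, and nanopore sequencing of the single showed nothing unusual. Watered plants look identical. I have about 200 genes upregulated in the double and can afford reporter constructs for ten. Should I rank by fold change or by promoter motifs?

Before ranking, establish that the expression differences come from losing the transcription factor. Two descendants of a PCR-homozygous stock can differ by a large duplication next to their common insertion, even when they look identical with regular watering. Extra gene copies, and their downstream effects, would then pass for derepressed targets. Sequencing the single cannot exclude this in the double.

Obtain long reads from the double's RNA-seq seed batch, and confirm that the single's reads represent its batch too. Assemble the locus for each. Across several hundred kilobases on both sides, divide local coverage by the genome median. A plateau near 1.5 or 2, against a baseline of 1, indicates a heterozygous or homozygous duplication. Define its edges with split reads.

Meanwhile, plot your 200 genes by position. A raised block beside the insertion supports a dosage effect, though it does not identify a causal gene. Dropping that block would leave its downstream effects in your list. Choose candidates that stay upregulated in a double rebuilt with an independent allele of the shared gene.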